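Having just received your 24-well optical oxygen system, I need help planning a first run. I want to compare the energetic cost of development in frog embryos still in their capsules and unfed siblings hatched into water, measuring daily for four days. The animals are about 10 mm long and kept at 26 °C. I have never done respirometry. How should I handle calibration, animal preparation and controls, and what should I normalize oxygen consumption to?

Use oxygen consumed per animal as your main measure, and make the first run a pilot with spare animals.

1. Calibrate at 26 °C with air-saturated water and fresh 1% sodium sulfite for zero, then rinse thoroughly. Recheck saturation daily, and equilibrate the plate and water in an incubator.
2. Use one animal per well, probably 1 to 2 mL, with room for the capsule. Rinse off debris, allow 20 to 30 minutes to settle, refresh the water and seal without bubbles.
3. Randomize nine embryos, nine hatchlings, three water blanks and three blanks with empty capsules, which carry microbes. Repeat across at least five clutches.
4. Record in dim light for 30 to 60 minutes, discarding the first ten and stopping at 80% saturation. Multiply the blank-corrected concentration slope by water volume, subtracting the animal and capsule.

Capsules slow diffusion, and low oxygen can depress respiration or trigger hatching, so check for flattening traces and hatched embryos. If the eggs normally develop in air, submersion is itself a treatment, and small humid air chambers are better if your sensors support them.

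For developmental cost, integrate the daily rates and divide by yolk-free dry tissue gained, using siblings sampled at the start and your measured animals at the end. Avoid wet or total mass, which includes water and yolk, and record stage daily.

Once their mouths work, unfed hatchlings may swallow biofilm or debris that the embryos can't reach, which could add both mass and oxygen use. Keep them in filtered water, changed daily, and check both groups in the pilot for brown gut contents or feces. If these appear, end the cost comparison before that day.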